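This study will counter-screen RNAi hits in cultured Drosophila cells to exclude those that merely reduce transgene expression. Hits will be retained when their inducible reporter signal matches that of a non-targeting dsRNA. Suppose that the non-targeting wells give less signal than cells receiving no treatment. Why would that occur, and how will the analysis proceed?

Non-targeting dsRNA can lower reporter expression, allowing equally suppressive hits to pass. Accidental silencing of one host gene and general dose or treatment stress are both unconfirmed explanations. In three independent runs, we will compare the control with untreated cells, buffer and an independent dsRNA, matching plate, dose and induction. If both dsRNAs are similarly low, we will keep a dose-matched baseline and try less dsRNA. If only ours is low, we will follow a previously used but unvalidated remedy: replace it and repeat the reporter and phenotype assays on retained hits.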